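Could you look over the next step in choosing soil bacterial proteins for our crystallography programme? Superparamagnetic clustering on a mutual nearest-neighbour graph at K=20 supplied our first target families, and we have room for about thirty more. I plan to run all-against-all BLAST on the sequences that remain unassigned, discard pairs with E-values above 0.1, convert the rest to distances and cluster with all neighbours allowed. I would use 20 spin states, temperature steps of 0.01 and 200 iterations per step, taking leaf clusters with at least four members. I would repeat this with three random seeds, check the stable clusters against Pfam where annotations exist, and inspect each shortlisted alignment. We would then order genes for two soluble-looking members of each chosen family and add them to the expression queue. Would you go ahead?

Lifting the neighbour limit makes sense, but consider why these sequences were left over. At K=20, members of a large family compete for twenty places on each other's lists, and a divergent member can lose every mutual link despite clear homology. Your second run could gather those outliers into convincing clusters. Because their assigned relatives are absent from the new BLAST search, an offshoot of an existing target family would look new and could take one of your thirty places. It would probably be stable across seeds and align well, and Pfam would expose it only where annotation exists. I cannot say how often this will happen, but the first round's design favours it.

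I am less worried about the permissive cutoff. An E-value of 0.1 implies roughly one chance hit per ten queries, and such weak links should break early as temperature rises. Shared domains or low-complexity stretches could join unrelated proteins more firmly once neighbours are unlimited, but taking leaf clusters and inspecting their alignments should catch most of those cases.

Too few iterations would show up largely as disagreement between seeds. Temperature steps of 0.01 might skip a small family that holds together only briefly, but you need about thirty sound families, so an incomplete catalogue costs little. Twenty spin states does not restrict you to twenty clusters. Some soluble-looking proteins will still fail to express, and ordering two per family is a reasonable hedge.

Go ahead with the clustering as specified, and before ordering genes, build a profile from each shortlisted alignment and search it against the sequences assigned in the first round. Where it matches a family you already target convincingly over most of its length, give that place to the next cluster on the list.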